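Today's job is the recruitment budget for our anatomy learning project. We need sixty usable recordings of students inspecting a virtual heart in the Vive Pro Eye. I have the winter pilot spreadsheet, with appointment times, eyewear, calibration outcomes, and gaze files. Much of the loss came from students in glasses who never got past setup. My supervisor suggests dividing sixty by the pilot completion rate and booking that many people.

That division assumes the losses are unavoidable, and I doubt they are. Glasses can trap the rubber light-blocking flaps against the headset lenses and hide the illuminators, sometimes with nothing visibly wrong. Winter mornings also invite fog. I could end up paying to replace students we can track.

So I need a fresh completion rate first. I'll invite those students back, have the headset warm enough that neither its lenses nor theirs mist up, and hold the flaps folded down as it goes on. I'll make sure the frames haven't flipped them back. Any failure gets another inspection and fitting, then a try with their own contacts, before it counts as attrition. Most should pass, but nobody has established what share these fixes rescue, so I can't borrow a number.

Usable also means accurate enough to distinguish the heart's structures. Errors of around a degree are ordinary, and glasses make large misses more common, so I'll check with validation targets. Then I'll divide sixty by the overall fraction who both calibrate and validate.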